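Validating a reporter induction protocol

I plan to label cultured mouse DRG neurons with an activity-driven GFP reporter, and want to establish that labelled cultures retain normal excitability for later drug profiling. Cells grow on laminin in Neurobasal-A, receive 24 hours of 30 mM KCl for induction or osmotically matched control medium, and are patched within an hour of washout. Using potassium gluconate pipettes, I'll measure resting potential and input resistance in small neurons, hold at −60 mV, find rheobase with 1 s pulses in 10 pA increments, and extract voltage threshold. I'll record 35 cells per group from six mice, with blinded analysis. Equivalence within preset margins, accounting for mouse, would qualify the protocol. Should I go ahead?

Rheobase and voltage threshold describe what it takes to produce the first spike, while resting potential and input resistance describe the membrane below threshold. None measures whether a neuron keeps firing. A cell that once gave ten spikes during a strong pulse and now gives one could match controls on all four.

That possibility is particularly relevant here. Raising potassium from about 5 to 30 mM shifts its equilibrium potential by roughly 45 mV, and a day of the resulting depolarisation and calcium entry can provoke compensatory changes in channels. The signal that induces GFP may thus also reduce sodium channel availability or strengthen adaptation. In small DRG neurons, enough sodium current may remain to launch one spike at a normal threshold while later spikes fail. The protocol could then pass despite altering the repetitive firing on which many drug effects, especially use-dependent block, depend.

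Other concerns are weaker. Osmotic effects are covered by the matched medium. The direct depolarisation should reverse within minutes of thorough washout, and any lasting shift would appear in resting potential before cells are held at −60 mV. The gluconate junction potential offsets both groups equally. Recording within an hour leaves little time for recovery, making this a demanding test if drugs are applied later. Patching small neurons in both groups is also a fair comparison for a claim about the cultures, whereas choosing only bright cells could select a different subtype.

The study should go ahead with one addition. After finding rheobase, apply 1 s steps at about two, three and four times that current in the same cells, and include spike counts and the proportion firing repeatedly in the preset equivalence criteria. Reduced sustained firing is a substantial risk, though not a certainty, and it is very likely that the current measurements could not rule it out.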